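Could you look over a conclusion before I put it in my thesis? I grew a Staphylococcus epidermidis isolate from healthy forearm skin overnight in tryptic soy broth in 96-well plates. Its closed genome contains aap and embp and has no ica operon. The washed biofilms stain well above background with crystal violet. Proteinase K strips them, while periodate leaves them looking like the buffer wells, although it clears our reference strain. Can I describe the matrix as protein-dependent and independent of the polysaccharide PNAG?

This pattern arises when cutting proteins releases the cells and oxidizing sugars does not. In a strain that makes PNAG, it would be ambiguous. Periodate can leave a PNAG-dependent biofilm standing, probably because it opens sugar rings without severing the chain, and that same biofilm can also need protein. Clearing a reference strain does not exclude this. Some labs see such resistance and others see none, so check any PNAG producers you study by running periodate beside dispersin B, which cleaves the polymer.

Your isolate, however, has no ica operon, and a closed genome leaves no assembly gap for it to hide in. It lacks the machinery to make PNAG, so there is none for periodate to miss. Go ahead with your reading.

1. Subtract the blank from every absorbance.
2. Calculate percentage removal as 100 × (1 − treated/control), using each reagent's own buffer control.
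3. Confirm that the protease effect clearly exceeds replicate variation.

Report the biofilm as protein-dependent and PNAG-independent in this medium, citing the genome for the second claim. You need no additional enzyme for this isolate.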